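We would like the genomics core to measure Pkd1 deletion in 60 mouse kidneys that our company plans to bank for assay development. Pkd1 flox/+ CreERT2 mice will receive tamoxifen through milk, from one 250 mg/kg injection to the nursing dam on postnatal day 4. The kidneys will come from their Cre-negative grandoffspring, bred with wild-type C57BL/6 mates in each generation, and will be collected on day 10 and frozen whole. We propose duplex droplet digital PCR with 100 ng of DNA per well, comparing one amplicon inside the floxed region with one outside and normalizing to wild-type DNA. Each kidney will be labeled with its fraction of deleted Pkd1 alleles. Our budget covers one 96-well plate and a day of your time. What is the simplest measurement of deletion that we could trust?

What would I expect in these kidneys? At first sight, no deletion, since the mice have neither Cre nor tamoxifen exposure. But their grandparents were exposed as pups, and if the driver is active in germ cells, a deleted allele could have been transmitted.

Could that give a graded fraction? An inherited deletion is present in every cell. With one wild-type parent, each mouse has either zero or one deleted allele out of two, so 0% or 50%. Mosaicism in the grandparent changes how many descendants are carriers, not the fraction within a kidney.

Could anything restore mosaicism? Tamoxifen will not persist for two generations. Carryover of CreERT2 in an egg is conceivable if the mother carried it, but without ligand it should do very little. Spontaneous second hits would be too rare to register in whole kidney.

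Would the proposed droplet assay work? It should distinguish one copy from two, and 60 samples fit on the plate. However, it would be an expensive genotyping test, and scatter around 0% or 50% could end up on the labels as apparent partial deletion. An intact floxed allele would also read the same as wild type.

What would I run, then? I would use ordinary endpoint PCR on a tail or ear sample taken at collection, with primers distinguishing wild-type, floxed and deleted alleles, leaving the kidneys whole. Each would be labeled by genotype as 0% or 50% deleted. I would include known deleted DNA so that a missing band is meaningful, and genotype the parents first, since there may be no carriers at all.

How sure am I? I am very confident of those two classes, but cannot predict their proportions. If your assay needs a range of deletion, this breeding scheme will not supply it.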